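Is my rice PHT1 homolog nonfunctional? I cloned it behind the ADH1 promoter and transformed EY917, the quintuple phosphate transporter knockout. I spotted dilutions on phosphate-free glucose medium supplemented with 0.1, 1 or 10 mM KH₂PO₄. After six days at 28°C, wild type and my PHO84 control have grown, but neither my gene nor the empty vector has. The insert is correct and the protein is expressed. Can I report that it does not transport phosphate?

Best answer: Not yet. Your plates ask whether the protein can deliver enough phosphate to run an entire cell. A weak transporter might fail that test yet measurably improve growth when some phosphorus comes from elsewhere.

Repeat your concentrations, add a zero-phosphate plate, and pour the whole set twice. To one set, add filter-sterilized glycerol-3-phosphate (G3P) to 1 mM once the medium has cooled. Use 1 mM G3P in the precultures too. Wash, starve of phosphorus for four hours, adjust to an OD₆₀₀ of 0.5, and spot 5 µL of tenfold dilutions with all your controls. Give the G3P set about three days and the other set up to six.

Expect the empty vector to grow on G3P. You are looking for your clone to beat it on the same plate in a phosphate-dependent way. If its lead is just as large without phosphate, you have not shown transport.

The evidence for this supplement is limited to a few proteins, so check a positive by liquid growth and cellular phosphorus content. Radiolabeled uptake provides direct proof.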